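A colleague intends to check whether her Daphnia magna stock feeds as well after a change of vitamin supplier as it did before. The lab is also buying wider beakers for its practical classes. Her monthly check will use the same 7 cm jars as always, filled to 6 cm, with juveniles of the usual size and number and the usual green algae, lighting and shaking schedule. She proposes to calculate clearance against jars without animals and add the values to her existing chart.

The question for a reviewer is whether the old and new rates come from water of different shapes. At equal volume, young Daphnia magna swim more slowly and clear less algae in a tall, narrow vessel than in a shallow, wide one, even with matching oxygen and grazer-free algal densities. Had she been moving her check into the wider beakers, a gain from the glassware could have hidden a decline in the stock, and she would have needed to run both setups together first.

Her assay, however, keeps its jars, fill and shaking. The new beakers play no part in it. Her jars are fairly narrow, and her rates describe feeding in those jars, but that has been true of every point on the chart. A fixed geometry cannot by itself explain a change from one month to the next.

She needs neither a vessel comparison nor an adjustment for depth and diameter. The plan is approved as written, and she should plot the new values directly alongside the earlier ones.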